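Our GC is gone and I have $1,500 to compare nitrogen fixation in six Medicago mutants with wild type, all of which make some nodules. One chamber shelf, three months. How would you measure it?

I would measure shoot dry weight and total nitrogen after growth without added nitrogen, since gains over uninoculated controls reflect fixation.

- Grow eight inoculated, four uninoculated and four nitrate-fed (5 mM) plants per genotype in cones of washed sand and vermiculite. The fed plants expose general growth defects.
- Use an effective strain, such as Sinorhizobium medicae WSM419 for A17, and keep controls in separate trays.
- At five weeks, count pink nodules, then dry shoots at 65°C and weigh them. That leaves time to repeat.
- Send about 50 ground samples, including uninoculated controls, for elemental analysis, typically $10 to $20 each. Compare milligrams of nitrogen per shoot.

If the mutants need supplemental nitrogen to survive, use 15N isotope dilution instead.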